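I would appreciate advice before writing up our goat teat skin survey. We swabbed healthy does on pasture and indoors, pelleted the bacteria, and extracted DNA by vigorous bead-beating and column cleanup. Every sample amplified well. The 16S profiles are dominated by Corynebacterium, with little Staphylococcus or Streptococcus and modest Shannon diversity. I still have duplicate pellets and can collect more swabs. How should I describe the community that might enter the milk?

A quick write-up could call staphylococci and streptococci scarce when their cells simply stayed shut. Mechanical lysis alone can inflate Corynebacterium's share and depress diversity without hurting amplification. Support for this comes from milk, and labs disagree, so test it on your swabs.

Pool some fresh material and extract several portions your current way. For the others, begin with 100 U mutanolysin and lysozyme in 450 µL PowerFood MBL, recording your lysozyme dose (I suggest 25 µg/mL final). Shake at 37 °C for 30 minutes, add 10 µL of 12.5 mg/mL proteinase K, and shake at 55 °C for 30 more. Hold at 70 °C for ten minutes before beating and cleanup.

Compare genus shares, generalized UniFrac distances and effective Shannon diversity, exp(−Σ p ln p), where p is each taxon's proportion. Differences exceeding replicate variation mean your description depends on extraction.

Greater evenness does not prove accuracy, and neither does greater force. Before re-extracting your duplicates, try digestion with both mild and vigorous beating on a whole-cell mock containing your three genera plus Gram-negatives. Use whichever best reproduces its known composition.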